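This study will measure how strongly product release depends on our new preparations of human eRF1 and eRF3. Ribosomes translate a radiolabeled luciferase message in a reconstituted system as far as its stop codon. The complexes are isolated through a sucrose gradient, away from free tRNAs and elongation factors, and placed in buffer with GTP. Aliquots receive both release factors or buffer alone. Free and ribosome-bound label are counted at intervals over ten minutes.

The analysis will compare released product directly between the two conditions.

We considered whether product length should be the primary outcome. That becomes necessary when a complete translation mixture runs for hours without release factors. Mismatched aminoacyl-tRNAs can then apparently decode the stop, yielding longer, active luciferase that conceals the dependence. Reports of this vary among laboratories, so anyone using such a mixture should check on a gel. Our complexes, however, have been separated from free tRNAs and elongation factors. They cannot resume elongation during the assay, and the ordinary comparison is valid.

For each time point, we will divide free counts by the sum of free and bound counts, then subtract the fraction free at time zero. We will fit a single exponential where the curve supports one. The buffer condition will measure spontaneous release.

We will report rates and the difference in fraction released at ten minutes, with 95% confidence intervals across independent preparations of complexes. Greater release with eRF1 and eRF3 will be interpreted as factor-dependent termination.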